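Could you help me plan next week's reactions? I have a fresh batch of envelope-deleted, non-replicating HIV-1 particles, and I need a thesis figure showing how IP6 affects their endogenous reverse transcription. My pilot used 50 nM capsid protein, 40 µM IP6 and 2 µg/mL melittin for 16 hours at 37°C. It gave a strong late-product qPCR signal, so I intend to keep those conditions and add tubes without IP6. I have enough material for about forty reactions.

Spend some of that material choosing the melittin dose first. Your pilot shows that nucleotides get in, but making the reaction depend on IP6 can take more melittin. Under about 2.5 µg/mL at your input, unsupplemented tubes may make almost as much late DNA as supplemented ones, and your figure would understate the requirement. Partly retained membrane may be supporting the cores, although that is unproven and the cutoff rests on little evidence.

Set up ten reactions covering 1, 2.5, 5, 10 and 20 µg/mL melittin, each with zero or 40 µM IP6. Add controls omitting melittin or dNTPs, and assay early and late products.

Plot the ratio of supplemented to unsupplemented late copies against dose. Wherever the unsupplemented signal matches the no-dNTP control, mark the ratio as a minimum. Run your thesis replicates where the curve is high and level and IP6 still gives strong synthesis. I would plan around 10 µg/mL until you see the curve.

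Should product persist without IP6, verify that it needs dNTPs, then increase melittin before crediting unusually stable capsids.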